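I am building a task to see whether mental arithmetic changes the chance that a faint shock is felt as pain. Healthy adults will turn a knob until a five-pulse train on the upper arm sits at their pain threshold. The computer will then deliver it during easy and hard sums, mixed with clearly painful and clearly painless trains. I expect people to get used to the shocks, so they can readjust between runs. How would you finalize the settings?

Plan first for the faint shock being too painful. Turning the knob gives people control and warning, which probably soften it, and your strong trains may sensitize them. Habituation is no reliable remedy, because each readjustment carries the same bias. People can choose ever higher currents and then report more pain.

Use ratings from −50 for no sensation to +50 for the worst imaginable pain, with threshold at zero. With the task screen showing, have people set five pulses to −5 or below. Keep that current, using one pulse for painless trials, seven for painful ones and three at most for the faint shock.

You might now expect it to hurt only occasionally, but it may still hurt most of the time. Pilot the complete shuffled task and aim for half its ratings above zero across both difficulties. If needed, try two pulses or −10, then pilot again, checking that the strong train still hurts. Those extra reductions, and the transfer to arithmetic tasks, are untested.

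Log currents beside ratings for each run, and compare difficulties within people using identical shocks.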